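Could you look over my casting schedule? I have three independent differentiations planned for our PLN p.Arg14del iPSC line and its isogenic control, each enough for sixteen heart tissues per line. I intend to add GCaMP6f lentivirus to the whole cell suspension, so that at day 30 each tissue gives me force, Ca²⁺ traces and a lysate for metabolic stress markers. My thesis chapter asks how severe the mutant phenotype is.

Divide the suspension before the virus goes in. A month of GCaMP6f makes these mutant tissues stronger and brings down several of their stress markers, so your current schedule would describe a partly treated disease.

For each line, cast eight tissues without virus and eight with the sensor. Do this in all three differentiations, so that sensor status is never tied to batch. Eight is a starting number, which you can adjust to your variability.

On day 30, measure post deflection on a single rig, holding pacing rate and bath Ca²⁺ constant. Using only the virus-free tissues, calculate the deficit as 1 − (mean mutant force / mean control force). Expect roughly half the force to be missing. Make your stress lysates from those same tissues.

Collect Ca²⁺ traces from the other half, and present that half as an intervention applied to both genotypes. Its traces show how the cells handle Ca²⁺ while expressing GCaMP6f.

Base the chapter's claim about severity on the tissues that never received the sensor.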